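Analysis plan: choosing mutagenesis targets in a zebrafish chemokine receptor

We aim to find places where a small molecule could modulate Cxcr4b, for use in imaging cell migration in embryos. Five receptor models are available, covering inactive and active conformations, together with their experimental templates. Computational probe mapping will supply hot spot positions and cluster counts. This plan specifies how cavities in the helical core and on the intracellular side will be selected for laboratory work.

Selection will depend on rank within each model. We will not apply FTMap's 16-cluster druggability threshold, which was established for soluble proteins and can be expected to discard over a third of real interior GPCR allosteric sites. Potent ligands can occupy pockets whose main hot spot has only 7 to 13 clusters. A likely contributor is that orthosteric and lipid sites absorb part of a limited probe supply.

1. Each model will be reduced to the seven-helix domain and missing side chains rebuilt, to keep probes out of irrelevant regions and artificial holes.
2. All models will go through FTMap, which orders single hot spots by cluster count, and FTSite, which orders grouped hot spots by probe-protein contacts.
3. A pocket will qualify by containing FTMap hot spot 0, 1 or 2, or by matching one of FTSite's top three sites.
4. For each remaining pocket, we will sum hot spots that share the cavity and have centers within about 5 Å. It will qualify if reranking puts it in the top three. Such cases will be labeled, because support for summing is anecdotal.
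5. Qualifying in one of the five models will suffice, since counts vary with conformation. Counts will set the order of work, with no minimum, as no lower cutoff has been validated.
6. Template ligands and lipids will be superimposed to mark orthosteric and lipid sites, which often lead the ranking.

As a control, we will first process modulator-bound chemokine receptor structures with their ligands deleted. A hot spot within 5 Å of the deleted modulator will count as recovery. Misses will prompt a wider rank limit for this family.

Selected pockets will be reported as candidates with an unknown false-positive rate. Sensitivity may be lower in models lacking a modulator-bound template. We will draw no conclusions about membrane-facing surfaces, for which neither program is parameterized.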